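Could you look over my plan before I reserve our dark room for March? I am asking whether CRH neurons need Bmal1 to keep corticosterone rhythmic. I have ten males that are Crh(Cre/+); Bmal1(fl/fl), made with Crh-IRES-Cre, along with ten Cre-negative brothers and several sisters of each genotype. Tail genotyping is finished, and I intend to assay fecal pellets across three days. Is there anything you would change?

You would probably see normal rhythms and wrongly call this clock dispensable, because one Cre copy leaves BMAL1 in paraventricular CRH neurons. Mate your Cre-positive males and females, genotype both Crh alleles, and use the quarter that are Crh(Cre/Cre); Bmal1(fl/fl) as knockouts. Cover knock-in side effects with Crh(Cre/Cre); Bmal1(+/+) controls, and proceed only if those are normal. Evidence is limited and labs' results are mixed, so before booking the room, co-stain CRH and BMAL1 in floxed mice with one and two copies to confirm which lose the protein.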